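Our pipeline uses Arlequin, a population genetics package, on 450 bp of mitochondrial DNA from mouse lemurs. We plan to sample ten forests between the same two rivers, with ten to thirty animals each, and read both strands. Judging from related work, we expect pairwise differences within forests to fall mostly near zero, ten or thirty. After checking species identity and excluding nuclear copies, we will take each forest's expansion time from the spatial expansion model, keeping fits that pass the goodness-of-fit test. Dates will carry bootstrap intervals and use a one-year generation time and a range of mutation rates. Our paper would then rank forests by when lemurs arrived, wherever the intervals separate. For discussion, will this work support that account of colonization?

What would differences near zero, ten and thirty represent? Over 450 bp, ten differences is about 2.2% divergence and thirty is about 6.7%. That suggests each forest holds close maternal relatives alongside much older lineages. Female mouse lemurs tend to stay near their birthplace, which helps explain the peak at zero, and the spatial model accommodates it through recent common ancestry within a local population.

Could the other peaks be artifacts? Sequencing both strands makes ten errors per pair implausible, and the planned checks address cryptic species and nuclear copies. Could the clock scramble the order? A shared mutation rate or generation time rescales every date equally, so it affects absolute ages but leaves the ranking alone.

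What event does the model actually date, then? Traced backward, two lineages either meet locally or escape through migration into the wider population, where they meet around the time of its expansion or earlier. The nonzero peak therefore reflects regional history. Ten forests between the same rivers may simply give ten noisy estimates of one event. Founders also bring old variation with them. A forest settled yesterday by females thirty differences apart would look ancient, while one occupied for millennia could look young after drift removed a lineage.

Would the statistical filters catch this? The model has essentially one older peak to fit, so it may settle near ten in one forest and thirty in another, depending on which lineages were sampled. That could give a threefold difference in dates with identical arrival times. The fit test has little power with ten to thirty animals, and the bootstrap assumes the fitted model, so even separated intervals could mislead.

I am fairly confident that this work will not support a ranking by arrival. I would present it as a study of maternal diversity and regional demographic history, using one haplotype network across all forests to show whether differing estimates merely track the mixture of old lineages.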